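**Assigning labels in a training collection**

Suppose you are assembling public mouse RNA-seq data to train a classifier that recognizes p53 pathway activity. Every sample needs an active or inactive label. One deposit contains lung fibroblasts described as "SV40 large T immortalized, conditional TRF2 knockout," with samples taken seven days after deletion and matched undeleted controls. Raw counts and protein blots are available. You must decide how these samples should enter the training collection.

Treat the deleted samples as probably active, and withhold the final label until you have examined them. A rule that marks every large T line inactive could teach the classifier that a real p53 response is background.

The amount of inhibition needed to immortalize a fibroblast need not hold when chromosome ends throughout the nucleus signal damage for a week. The cells retain Trp53, and they can still raise its targets and arrest.

First search the line's records for genetic loss of p53, and inspect the blots for depletion of TRF2 and RAP1. Next, compare deleted samples with their controls, sort genes from most induced to most repressed, and test Hallmark p53 and senescence enrichment. Look for Cdkn1a rising in company with Mdm2 and Gdf15, as it is insufficient evidence alone. A coordinated increase supports an active label. Leave ambiguous samples out, since cells that escaped deletion may have diluted them.

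Record that the label was inferred from expression, and keep these samples out of the independent test set. Evidence for this behavior is limited, so assess human lines and other viral oncoproteins separately.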